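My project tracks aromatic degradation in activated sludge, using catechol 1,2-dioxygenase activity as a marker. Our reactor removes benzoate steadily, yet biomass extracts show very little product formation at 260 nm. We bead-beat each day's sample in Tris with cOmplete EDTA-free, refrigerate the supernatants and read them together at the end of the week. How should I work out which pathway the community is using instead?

First establish that the activity is really missing. Your inhibitor mix can almost completely suppress a yeast version of this enzyme, and refrigerated crude extract can lose around half its activity in a day. Whether sludge enzymes behave similarly is uncertain, but searching for another pathway now could mean chasing a preparation artifact.

Collect fresh biomass and disrupt equal portions cold at pH 7.5, one with the mix and one without. Avoid EDTA and freezing. Immediately read both at 260 nm in 50 mM Tris-HCl, pH 7.5, with about 0.5 mM catechol at 20-25°C. Run a positive control and blanks lacking substrate or extract. After background correction, U/mL equals (absorbance change per minute × total volume) / (16.8 × path length in cm × sample volume).

Also return the mix to some untreated extract at your routine dose and contact time, alongside an equally aged untreated portion. A gain on omission and a loss on return mean that your earlier readings need replacing. If fresh, untreated extract remains inactive, investigate other routes.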